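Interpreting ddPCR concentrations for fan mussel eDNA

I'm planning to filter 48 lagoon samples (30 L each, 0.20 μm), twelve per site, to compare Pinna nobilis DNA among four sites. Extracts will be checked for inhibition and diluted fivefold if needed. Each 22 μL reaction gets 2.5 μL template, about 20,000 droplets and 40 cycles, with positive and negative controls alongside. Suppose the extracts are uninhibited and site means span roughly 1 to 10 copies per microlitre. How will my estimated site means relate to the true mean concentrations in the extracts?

Your site means should sit close to the true extract means, with no systematic shift. Droplet counting gives absolute concentrations, which you convert from reaction to extract by multiplying by 22/2.5, or 8.8.

What could undo this is the chance variation in how many molecules enter each reaction. Taking your figures as extract concentrations, a reaction receives 2.5 to 25 copies on average, and the droplets sample roughly three quarters of these. A single well at the poorest site therefore counts about two copies, and roughly one in seven will be blank. However, twelve samples together yield about 23 copies there and 230 at the richest site, giving counting errors of roughly 20% and 7% on the means. If your figures refer to the reaction mix, the errors are about three times smaller.

That scatter could blur two nearly equal sites, but it is small beside a tenfold range. With zeros kept in the averages, your estimates will track the true means and clearly separate rich sites from poor ones.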